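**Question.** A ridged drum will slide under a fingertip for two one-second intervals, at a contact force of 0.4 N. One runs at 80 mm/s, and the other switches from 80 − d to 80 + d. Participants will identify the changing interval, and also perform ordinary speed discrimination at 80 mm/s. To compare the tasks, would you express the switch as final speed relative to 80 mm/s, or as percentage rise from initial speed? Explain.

**Model answer.** The changing stimulus extends equally to either side of its comparison, so the change within it is double its distance from that comparison at either end. When a choice can be made on a small difference but is scored by a larger one, the participant is credited with less sensitivity than the performance may have required.

Here, someone could ignore the switch and choose the interval that finishes faster. If that person can just distinguish 96 from 80 mm/s, the ordinary Weber fraction is 0.20. The same ability solves a switch from 64 to 96, which is a rise of 0.50. Counting the whole switch doubles the figure, and dividing by 64 enlarges it again. Touch would seem poor at registering change with no loss of sensitivity at all. The arithmetic is the same as for visual motion, although whether people use this strategy in touch remains a suspicion.

Take the first option, plotting (final speed − 80)/80 beside Δ/80, where Δ is the ordinary threshold increment at the same accuracy. Then estimate d/Δ within participants, with a confidence interval. Comparing final speeds predicts 1, while comparing the changes within the intervals predicts 0.71, given equal, independent Gaussian noise. Suspect a real cost only if the ratio is reliably above 1.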